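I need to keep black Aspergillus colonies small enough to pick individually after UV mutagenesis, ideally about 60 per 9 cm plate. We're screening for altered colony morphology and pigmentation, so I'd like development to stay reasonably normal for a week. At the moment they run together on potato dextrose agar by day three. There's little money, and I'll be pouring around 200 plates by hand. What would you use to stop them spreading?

I'd try Triton X-100 in your PDA, starting at 0.05% by volume. It is a standard way to keep Aspergillus colonies compact, and they generally still conidiate and pigment. At 25 mL per plate you need 5 litres of medium, which takes only 2.5 mL of Triton. Make a 10% stock, since the neat liquid is awkward to pipette, and add 5 mL per litre after autoclaving, using a filter-sterilised stock and swirling gently to avoid foam.

The catch for your screen is that Triton on PDA can make A. niger form sclerotia within a week, even at this dose in some strains. These firm, pale bodies at the colony margins could be mistaken for a mutant trait, so look for them on your unirradiated parent. If they get in the way of scoring, change restrictor or use Aspergillus minimal or complete medium, where Triton doesn't induce them.

Before pouring all 200, try 0, 0.01, 0.05 and 0.1% on two or three plates each for the full week. Sixty colonies will sit only about a centimetre apart on average, so choose the lowest concentration that holds them to roughly 5 to 8 mm with good black heads. Incubating at 25°C instead of 30°C buys more time. Include irradiated spores in the trial, because survivors come up unevenly and may plate less efficiently on detergent, and set your dilution from those counts.

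If Triton isn't suitable, try dichloran at 2 mg per litre, which is used to restrict spreading moulds in food mycology. Ready-made DRBC agar is convenient if someone has a tub, but its rose bengal makes colours harder to judge and becomes toxic in light. Oxgall at around 0.5 to 1% is another cheap option, although it needs its own trial. If the doses that work distort development, use less and drop to 30 or 40 colonies per plate. I wouldn't dilute the medium, as that tends to give thin colonies that still spread.

Mark candidates from day three and pick them as soon as they sporulate, using a damp sterile toothpick. Handle the plates gently, because loose conidia seed satellite colonies and contaminate your picks. Any restrictor can mask or mimic a morphological change, especially compact growth, so streak each candidate to single colonies and rescore it beside the parent on plain PDA.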